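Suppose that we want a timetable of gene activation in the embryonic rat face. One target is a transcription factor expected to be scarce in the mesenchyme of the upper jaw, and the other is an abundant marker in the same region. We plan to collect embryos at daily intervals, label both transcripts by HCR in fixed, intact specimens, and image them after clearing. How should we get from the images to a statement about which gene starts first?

Each entry in such a timetable arises when fluorescence from bound probes first rises visibly above background. That requires both that the gene is expressed and that the workflow can detect the amount present.

First, a real positive at a given stage places onset at or before that stage. A negative is weaker evidence, because it can mean either no transcript or too little to detect.

Second, it follows that first detection equals true onset plus a lag, which can differ between genes. An abundant transcript may be seen almost immediately, while a scarce one goes unseen for longer. Two genes that start together can thus appear in sequence.

Third, staining elsewhere does not measure that lag in the face. In the E11.5 mouse, raising Scx probe from 4 to 8 pmol gives clear whole-mount signal in ribs and limb and none in the jaw. Unfixed, fresh-frozen sections viewed by confocal nevertheless show low facial Scx, a day before whole mounts do. Fixation, the intact preparation, clearing or the microscope might be responsible. Whether our rat transcript behaves similarly is an open question, so the section workflow is the place to begin, with controls.

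The procedure follows from this:

1. Embed unfixed embryos in OCT and freeze them, taking particular care to include ages that appear negative as whole mounts.
2. Cryosection through the upper jaw.
3. Carry out HCR for both genes on the slide.
4. Image the uncleared sections by confocal.
5. Require faint signal to exceed a no-probe slide under the same settings and to lie in upper-jaw mesenchyme.
6. Record the earliest positive stage and the method for each gene. If the youngest sample is positive, write "at or before" that age.

Build the timetable from these sections, and if the genes tie, collect younger embryos before assigning an order.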